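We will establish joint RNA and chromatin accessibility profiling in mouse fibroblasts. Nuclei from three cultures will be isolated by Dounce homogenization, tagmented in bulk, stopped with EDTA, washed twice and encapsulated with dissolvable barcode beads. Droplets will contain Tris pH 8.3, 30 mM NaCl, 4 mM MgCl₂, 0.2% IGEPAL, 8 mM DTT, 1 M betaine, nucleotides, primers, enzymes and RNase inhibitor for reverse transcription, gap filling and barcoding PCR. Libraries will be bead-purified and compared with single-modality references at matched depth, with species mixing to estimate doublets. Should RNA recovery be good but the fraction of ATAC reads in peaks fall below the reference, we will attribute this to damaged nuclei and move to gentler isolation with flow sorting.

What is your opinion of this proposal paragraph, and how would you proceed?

The last sentence assumes that nuclear quality is the main thing separating the joint assay from its ATAC reference, so I want to trace what else differs. Douncing can damage nuclei and raise background, but a reference isolated the same way would share that damage. Good RNA recovery also argues mildly against extensive rupture. Matched depth deals with unequal sequencing, and doublets between similar fibroblasts should barely alter the fraction of reads in peaks.

The larger difference is that these nuclei undergo reverse transcription after tagmentation. EDTA stops Tn5 by chelating magnesium, without destroying the enzyme. Two washes should remove most free transposase, but loaded, unreacted complexes can remain associated with chromatin. The droplets then restore magnesium at 4 mM and provide a warm incubation, while detergent and betaine may loosen nuclear structure. Surviving Tn5 could insert adapters into newly exposed DNA. It can also tagment the RNA/cDNA hybrids being made, allowing transcript-derived fragments to enter the ATAC library.

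Either route could give good RNA recovery with fewer reads in peaks, even from perfectly isolated nuclei. Heating during PCR would inactivate Tn5 too late, and bead purification would retain the unwanted fragments because they have ordinary library sizes. Gentler isolation and sorting would leave this chemistry untouched.

I am fairly confident that blaming damaged nuclei risks a misdiagnosis, although I cannot tell how much active Tn5 survives the washes. I would proceed with one change, replacing the automatic switch to sorting with a diagnostic pilot on a single batch of tagmented, washed nuclei. I would split it between the full workflow, the warm incubation without reverse transcriptase, and direct gap filling and PCR. Background that rises with incubation would suggest renewed genomic tagmentation, while extra exonic or splice-junction reads requiring reverse transcriptase would implicate hybrids. Either finding would direct me toward removing or blocking residual Tn5. I would revisit isolation if the directly processed portion were also poor.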